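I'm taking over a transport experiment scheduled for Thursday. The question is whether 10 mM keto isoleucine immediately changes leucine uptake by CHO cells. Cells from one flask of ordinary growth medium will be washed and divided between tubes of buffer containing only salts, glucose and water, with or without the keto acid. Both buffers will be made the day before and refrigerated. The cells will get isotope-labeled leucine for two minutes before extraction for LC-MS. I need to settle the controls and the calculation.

Seeing keto isoleucine go into the refrigerator overnight makes me think about riboflavin. At this concentration it can reduce the riboflavin signal in defined CHO medium to something like a third, before the medium ever touches a cell. In a culture comparison, that would leave my groups differing in a vitamin as well as the additive, and I would assay both finished media before interpreting anything.

But these buffers are salts, glucose and water. Neither has any riboflavin to lose. The cells also come from a single flask and first meet the supplement during the assay, so they start with the same vitamin history. A straightforward treated-versus-control comparison is right.

Here is what I need to do.

1. I'll match the buffers for pH, sodium and osmolality, since these can affect transport, and warm both to the assay temperature.
2. I'll count the washed cells and put equal viable numbers into replicate tubes, alternating treated and control tubes so that waiting time is balanced.
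3. I'll check with a short time course that accumulation is still linear at two minutes, and shorten the exposure if it isn't.
4. I'll start every tube with the same labeled leucine concentration, stop with rapid ice-cold washes, and extract. Tubes stopped immediately will show how much label is carried over outside the cells.
5. I'll quantify the label against a differently labeled internal standard, so that differences in recovery or ionization don't pass for transport.
6. I'll calculate uptake as (label in the extract − label in the immediate-stop blank)/(viable cell number × time), then compare the groups and repeat on separate days.

There is no reason to add a riboflavin assay or a vitamin-restored group here. I'll make the buffers on Wednesday and run the comparison as planned.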